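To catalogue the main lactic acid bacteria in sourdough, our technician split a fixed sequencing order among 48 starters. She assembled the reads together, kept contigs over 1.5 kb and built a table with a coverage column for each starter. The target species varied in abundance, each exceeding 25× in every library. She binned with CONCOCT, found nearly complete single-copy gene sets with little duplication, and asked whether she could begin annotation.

She can go ahead. Sharing a budget among many libraries can hurt CONCOCT when individual coverages approach zero, because noise and pseudocounts then distort its log profiles. Even there, reports conflict, and it is worth simulating the design before changing tools. Here, every target exceeds 25× in every starter, so that mechanism does not apply. The 48 separate columns provide useful contrasts, and her marker checks support the bins. There is no reason to drop starters or switch to a count model.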